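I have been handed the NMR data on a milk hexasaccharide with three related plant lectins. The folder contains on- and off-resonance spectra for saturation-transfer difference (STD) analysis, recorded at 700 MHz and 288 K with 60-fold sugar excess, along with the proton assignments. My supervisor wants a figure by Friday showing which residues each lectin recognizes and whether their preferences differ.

My instinct is to integrate the difference spectra, but that assumes every contact proton is still visible. Exchange between free and bound states can broaden a central binding residue until it gives no STD, even at this excess. I would then assign 100% to some surviving proton and draw a change of specificity that never happened.

First I need the free sugar in the same buffer at 700 MHz and 288 K. Anything already broad there gets labeled undetermined, since the lectin did not cause it.

Next comes the step that matters most. For each lectin separately, I will overlay the off-resonance spectrum on that reference and compare the width and height of every assigned signal. I must do this before picking reporter protons, or I will throw out the informative ones for looking ugly. I also need an unfiltered spectrum, because a relaxation filter suppresses broad lines further.

Where there is no marked selective broadening, I will calculate (I_off − I_on)/I_off and normalize to the strongest proton. Initial build-up slopes would reduce longitudinal relaxation bias, though they cannot restore a lost signal.

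Where particular protons broaden severely only with lectin, that lectin gets no percentages. I will mark those protons as probably involved, with unmeasurable STD, and use another symbol for survivors with clear STD. If one residue broadens and another gives strong STD, both probably participate, perhaps through alternative binding registers. Only sharp residues lacking STD earn "no contact detected."

The figure will compare numbers only between lectins that pass the overlay, and the rest qualitatively.

Exchange would still be my inference, so I will see whether a competitor or more sugar sharpens the lines, and try another temperature. If everything broadens equally, I should suspect shimming, viscosity or aggregation. I will not convert broadening into distances or affinities.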